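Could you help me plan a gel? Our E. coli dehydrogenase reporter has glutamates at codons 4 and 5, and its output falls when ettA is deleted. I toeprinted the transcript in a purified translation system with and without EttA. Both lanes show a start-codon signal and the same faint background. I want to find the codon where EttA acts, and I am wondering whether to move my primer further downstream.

A toeprint records only ribosomes still attached to the mRNA. Yours may fall off at those glutamates, leaving no band for EttA to clear.

Keep your primer and add EttA-EQ2, an ATPase-deficient mutant that binds ribosomes and cannot leave. Run buffer, 5 µM active EttA and 5 µM mutant on both your transcript and a version with glutamines at those codons. The mutant traps some ribosomes at initiation, but others can reach the motif. An internal band that appears with the mutant, and vanishes on the glutamine template under that same treatment, marks the likely site.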